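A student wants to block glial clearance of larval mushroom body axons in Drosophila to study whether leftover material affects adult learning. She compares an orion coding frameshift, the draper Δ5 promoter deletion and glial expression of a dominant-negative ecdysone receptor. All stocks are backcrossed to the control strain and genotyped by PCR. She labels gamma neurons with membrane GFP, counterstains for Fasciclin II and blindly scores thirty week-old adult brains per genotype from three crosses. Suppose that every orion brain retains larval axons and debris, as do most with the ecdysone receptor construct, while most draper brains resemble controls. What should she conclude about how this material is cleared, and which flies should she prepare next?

The pattern would support a requirement for Orion and for glial ecdysone signalling, but it would not show that clearance is independent of Draper. Backcrossing makes genetic background an unlikely explanation, and blind scoring of thirty brains from three crosses argues against chance or observer bias. The retained material in the other two genotypes also shows that the labelling can reveal a defect at this age.

Timing could mislead, however. Larval gamma axons are normally removed early in metamorphosis, so a week-old adult has had many days in which a slower engulfment route could catch up. Draper might be important for prompt clearance while leaving little trace of its absence in adults.

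A more basic risk is that the draper flies still make some Draper. Unlike a coding frameshift, a promoter deletion can leave the protein-coding sequence available to another transcription start site, perhaps only in certain glia or at certain stages. PCR confirms that the deletion is present without showing that the protein is gone. Residual expression is uncertain here, but even a little could suffice over so long an interval. Comparing Δ5 with the orion frameshift may therefore mean comparing partial with complete loss, and placing the genes in separate pathways, or building double mutants with Δ5, would be premature.

She should next prepare flies with a draper frameshift or deletion in coding sequence shared by all isoforms, backcrossed to the same control strain. These should be scored beside Δ5 and controls at about eighteen hours after puparium formation and again in week-old adults. Persistent material in the new mutant alone would suggest that Δ5 retains function, whereas an early defect that resolves in both would indicate that another route finishes the job. Meanwhile, the orion flies remain her most dependable source of adults with leftover axons.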